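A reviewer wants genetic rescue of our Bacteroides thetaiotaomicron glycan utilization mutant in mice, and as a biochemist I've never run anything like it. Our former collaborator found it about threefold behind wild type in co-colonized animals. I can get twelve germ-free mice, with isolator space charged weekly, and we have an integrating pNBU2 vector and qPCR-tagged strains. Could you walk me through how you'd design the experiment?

I'd run two groups of six mice for two weeks, one receiving wild type plus mutant and the other wild type plus complemented mutant. Repeating the original comparison is essential, because rescue only means something if the defect appears in your hands.

- Build the strains before booking space. Clone the gene with its native promoter into pNBU2, using the operon's promoter if necessary, and conjugate from E. coli S17-1 lambda pir. Give wild type and mutant the empty vector, and confirm that all three use the same one of the two att sites. Check your tags first, since they are often carried on pNBU2 themselves. If so, put the gene and tag on one construct in the untagged mutant.

- Confirm restored growth in minimal medium with the glycan as sole carbon source. If that fails, fix expression or polarity before using mice. Validate the qPCR on known mixtures too.

- Match your collaborator's diet, mouse strain and duration, extending my two weeks if their defect emerged later. Diet matters most because it sets the glycan supply, so start it a week ahead.

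- With animal approval in place, have facility staff confirm germ-free status and gavage about 10^8 CFU of a fresh 1:1 mixture in 100 to 200 microliters. Save some of each inoculum. Use three cages of two per group, balanced by sex, since cagemates exchange bacteria. Keep the groups in separate isolators, or in sealed gnotobiotic cages if those are cheaper.

- Freeze fecal pellets on days 1, 3, 7, 10 and 14, plus cecal contents at the end. Extract DNA and run the qPCR after releasing the space.

Divide each strain ratio by its inoculum ratio and compare the log values between groups at a prespecified endpoint, accounting for cage and plotting every mouse. Rescue means the complemented strain does significantly better than the mutant and approaches wild type. Partial rescue is common with expression from another site and still supports the gene's role.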